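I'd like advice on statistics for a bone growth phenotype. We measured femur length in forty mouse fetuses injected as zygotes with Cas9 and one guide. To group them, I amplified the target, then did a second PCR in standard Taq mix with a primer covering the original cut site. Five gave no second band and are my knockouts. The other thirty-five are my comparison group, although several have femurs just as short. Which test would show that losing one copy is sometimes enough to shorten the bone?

Your groups come from whether Taq extended a primer, and at 1.5 mM MgCl₂ it can do so on small-indel alleles as well as intact ones. The short-boned comparison fetuses may therefore have no wild-type copy, which would mimic an effect of losing just one. Settle the genotypes before choosing a test.

Take wild-type DNA and sequence-confirmed mutant templates, including a one-base indel, and vary both annealing temperature and magnesium. A hotter program of 16–30 cycles may work in your present mix. That has not held in every lab, so trust it only if your mutants go blank. Also titrate MgCl₂ from 0.75 to 1.5 mM at constant dNTPs, using 0.05 mM increments at the low end. A small range near 0.8–1.0 mM can reject indels for 40–45 cycles and still pick up about one wild-type copy in a hundred. Verify this with triplicates and template mixtures.

Next, retype all forty, blind to femur length. Sequence those with an outer product but no selective band, since in-frame alleles may function. Sequence the positives too, because they may be unedited, heterozygous or mostly mutant mosaics. Then compare lengths by genotype, accounting for litter. A claim about one copy is best tested in bred heterozygotes.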